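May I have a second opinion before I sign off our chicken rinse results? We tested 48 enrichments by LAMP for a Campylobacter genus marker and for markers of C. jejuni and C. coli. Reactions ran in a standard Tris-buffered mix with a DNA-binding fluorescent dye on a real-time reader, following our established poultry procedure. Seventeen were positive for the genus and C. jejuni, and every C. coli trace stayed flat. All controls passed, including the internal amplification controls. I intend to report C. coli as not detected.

Go ahead and report it that way. A target that never appears deserves a second readout when LAMP is scored with a pH indicator, because one weak primer set can make DNA in sample extract without acidifying the tube enough to change its colour. Your reactions are buffered and your dye detects DNA directly, so there is no pH threshold to cross. Apply your normal calling criteria, record the passing controls, and report C. jejuni in 17 of 48 samples and C. coli as not detected. No extra confirmation is needed.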